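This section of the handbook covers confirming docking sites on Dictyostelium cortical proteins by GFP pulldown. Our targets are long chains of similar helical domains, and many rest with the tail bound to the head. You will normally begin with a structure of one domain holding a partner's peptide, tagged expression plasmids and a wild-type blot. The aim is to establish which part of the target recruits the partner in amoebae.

1. Mark your intended mutation and the head-to-tail contacts on the same diagram before predicting anything. When they adjoin, in a largely closed target with other plausible sites, expect more binding from the mutant. This is the step that matters most. Each site adds about its accessible fraction divided by its dissociation constant to unsaturated recovery, so newly uncovered domains can outweigh the one destroyed, whether by deletion or by a destabilising substitution. Expect a drop for a sole site, and no gain for a target that is already open.

2. Build the non-binding control in the partner. Cut out the motif or convert its deepest hydrophobic contacts to alanine, because that should disable docking everywhere without disturbing the target's fold.

3. Screen domains one at a time against the motif in AlphaFold Multimer, since the structure examined only one. Splice split domains together using structural boundaries. Look for low interchain predicted aligned error and a shared pose in the five leading models. Include a proven binder and non-binder, because a screen that confuses them cannot be trusted.

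4. Assay short fragments covering the known domain, each candidate and an expected negative, because these are free of head-to-tail masking. Assign a multidomain hit only to its region. Beware of dimerisation domains, which can pick up the amoeba's own protein.

5. Run full-length variants in at least three independent pulldowns, correcting for captured bait because bead yields vary. Show the GFP-only signal too, since wild-type may barely exceed it and then makes a poor denominator.

6. Record additional sites when the deletion binds as well or better and other fragments also bind. Keep the original site in your model, and verify that the control from step 2 removes the gain, to exclude mere stickiness.

7. Reserve the word "opened" until you have examined a separate activating mutation both alone and with the deletion. Support for that mechanism is limited, and endogenous competitors can also weaken the wild-type band.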